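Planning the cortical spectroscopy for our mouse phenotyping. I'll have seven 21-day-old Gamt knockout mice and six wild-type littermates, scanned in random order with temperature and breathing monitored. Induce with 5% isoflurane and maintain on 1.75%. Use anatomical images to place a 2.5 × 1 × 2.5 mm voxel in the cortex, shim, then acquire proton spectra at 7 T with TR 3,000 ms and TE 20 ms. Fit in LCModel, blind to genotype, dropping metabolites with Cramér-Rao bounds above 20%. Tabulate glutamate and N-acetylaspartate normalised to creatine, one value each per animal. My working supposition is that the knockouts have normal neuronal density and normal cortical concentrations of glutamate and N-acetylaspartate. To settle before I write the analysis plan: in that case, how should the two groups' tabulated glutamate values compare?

The denominator matters here, because GAMT catalyses the last step of creatine synthesis. Wild-type cortex holds roughly 8 mM total creatine, whereas knockouts might retain only 1–3 mM, depending on what they get from milk and other dietary sources. With glutamate at about 10 mM in both, the ratio would be around 1.25 in wild types and roughly 3–10 in knockouts. Ordinary fitting errors of 10–20% are small beside that.

Your exclusion rule adds a second problem. In a 6.25 μL voxel, the depleted creatine peak may exceed the 20% Cramér-Rao limit, leaving missing ratios or selecting the knockouts with the most creatine.

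So the knockouts' tabulated glutamate should be markedly higher, probably several-fold and more scattered, even though their glutamate concentration is normal. N-acetylaspartate will be inflated by the same factor. Acquire an unsuppressed water spectrum from the same voxel and use water-referenced concentrations as your primary outcome, with glutamate/N-acetylaspartate as a cross-check. Report creatine separately without the percentage cutoff, and include guanidinoacetate in the basis set. On your supposition, water-referenced glutamate should be similar between groups.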